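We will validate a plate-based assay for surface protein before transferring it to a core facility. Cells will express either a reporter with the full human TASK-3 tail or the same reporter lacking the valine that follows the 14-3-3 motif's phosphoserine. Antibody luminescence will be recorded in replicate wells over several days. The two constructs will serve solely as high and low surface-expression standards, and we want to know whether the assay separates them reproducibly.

The valine deletion will be used as the low standard without further characterization. It becomes misleading when poor surface expression is taken as proof that 14-3-3 cannot bind, since its phosphopeptide still binds most isoforms and its phosphorylation is also impaired. Here the construct only has to put little reporter on the surface. It does that whatever the underlying cause, so peptide titrations and phosphorylation gels would not affect the validation.

Each plate will carry both standards and untransfected wells. After background subtraction, we will calculate the mean and standard deviation for each standard, and compare the low-to-high ratio across days. Separation will be expressed as Z′ = 1 − 3 × (SDhigh + SDlow)/(meanhigh − meanlow). The deletion will be listed in the protocol as the low surface-expression standard.

If Z′ is at least 0.5 on every validation day, the assay will be transferred with these two constructs. If it is lower, we will adjust cell seeding, antibody concentration and washing, and repeat the validation with the same pair.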